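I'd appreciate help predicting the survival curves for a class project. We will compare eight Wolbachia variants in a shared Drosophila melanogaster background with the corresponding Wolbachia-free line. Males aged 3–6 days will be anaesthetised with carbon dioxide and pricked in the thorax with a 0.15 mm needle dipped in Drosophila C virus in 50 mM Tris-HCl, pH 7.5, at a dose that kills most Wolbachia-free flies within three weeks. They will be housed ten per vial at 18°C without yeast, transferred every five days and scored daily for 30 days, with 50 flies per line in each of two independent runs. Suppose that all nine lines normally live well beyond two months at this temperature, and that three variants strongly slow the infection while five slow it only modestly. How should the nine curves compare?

The curves will reflect antiviral protection provided that the virus causes most deaths within the 30 days. Since every line normally lives beyond two months at 18°C, ageing should contribute little, and males can manage without added yeast on ordinary food changed every five days.

One possible confounder is that carbon dioxide, wounding or buffer could kill some lines more readily than others. To reorder the curves, this would have to remove a substantial fraction of particular lines, perhaps a fifth or more. Brief anaesthesia and a fine needle carrying a trace of near-neutral Tris usually kill only a few percent, and the shared genetic background gives little reason for large differences. Injury deaths also fall mainly in the first day or two, before viral deaths begin, so they can be recognised and recorded separately. Buffer-pricked flies would confirm this, but handling is unlikely to mimic protection.

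Temperature is another consideration, because cool conditions can slow viral replication and alter Wolbachia density. Here, however, the dose already kills most unprotected flies within three weeks, and the variants are assumed to slow the infection. Thirty days therefore leaves room for delays to appear, although the best-protected lines may never reach 50% mortality.

The nine curves should all begin with a plateau and then separate into three broad bands. The Wolbachia-free line should fall first, with most flies dead by day 21. The five modestly protective lines should fall later, by a few days as a rough estimate, and may still end with few survivors. The three strongly protective lines should decline last and retain the most flies at day 30, with those survivors treated as censored. With 100 flies per line, the strong group should stand out clearly, whereas curves within a band may overlap or cross, and the weakest variants may be hard to distinguish from the control.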